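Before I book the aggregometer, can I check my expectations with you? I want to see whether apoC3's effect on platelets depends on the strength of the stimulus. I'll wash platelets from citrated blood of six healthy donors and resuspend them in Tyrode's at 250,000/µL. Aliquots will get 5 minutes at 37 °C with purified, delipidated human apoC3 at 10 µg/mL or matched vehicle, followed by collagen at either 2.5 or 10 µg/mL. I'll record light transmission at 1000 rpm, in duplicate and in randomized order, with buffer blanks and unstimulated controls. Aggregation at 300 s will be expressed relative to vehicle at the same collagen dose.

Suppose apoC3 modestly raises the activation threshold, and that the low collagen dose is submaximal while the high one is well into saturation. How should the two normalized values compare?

Each ratio compares aliquots from the same donor at the same collagen dose, so donor responsiveness, platelet count and optical calibration should largely cancel. One thing that might not cancel is the decline of washed platelets with time. It would have to fall systematically on the apoC3 aliquots, which randomized order makes unlikely.

The protein addition is another difference. Its solvent is matched, and 10 µg/mL of soluble protein contributes negligible turbidity. Delipidated apoC3 could act on membranes nonspecifically, but that bears on why the threshold rises, not on the consequences of the assumed rise.

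Normalization also does not cancel the shape of the dose-response curve, and that is the effect being tested. A modest rightward shift lowers a submaximal response while leaving a well-saturated response on its plateau. It could lengthen the lag at high collagen, but hardly enough to matter at 300 s.

The normalized value should therefore be lower at 2.5 µg/mL collagen, falling below 100% of vehicle, and close to 100% at 10 µg/mL. The size of the gap will depend on how steep each donor's curve is at the low dose. This pattern would indicate inhibition that a strong stimulus can overcome.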